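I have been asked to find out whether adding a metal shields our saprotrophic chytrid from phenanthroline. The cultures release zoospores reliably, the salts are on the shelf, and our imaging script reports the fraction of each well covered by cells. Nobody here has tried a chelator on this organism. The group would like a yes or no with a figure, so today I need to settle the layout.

My first instinct is to mix spores, chelator and metal, wait five days, and compare coverage. But a living spore that cannot grow is about as small as a dead one, so I could miss protection completely. What matters most is measuring again after the compounds are gone.

1. I will run solvent, metal, chelator and combined wells in duplicate from at least three independent harvests, with metal present from the outset.
2. I will try 4, 20 and 100 µM phenanthroline, seeking a dose between freely reversible and beyond rescue.
3. I will use 100 µM ZnCl₂, reducing it if zinc alone does harm. Separate wells with 20 mM MgCl₂ or CaCl₂ will probe specificity.
4. On day 5 I will image, and carry on however empty things look.
5. Every well of the 24-well plates will then get 1 mL of plain medium in place of its old liquid. I will return unattached spores after gentle centrifugation and take a picture to confirm they are there.
6. On day 9, or later for a slow grower, I will image with identical settings and verify that new area is sporangia and not precipitate.
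7. For each day, protection equals combined coverage minus chelator-only coverage. I will test it with a beta mixed model including metal, chelator, time and their interactions, with random effects for wells within harvests, and correct for multiple comparisons.

A lead on day 5 means growth during exposure, while a lead only on day 9 means preserved ability to recover. Equal regrowth calls for more chelator, and no regrowth calls for less chelator or a shorter exposure.

Evidence for delayed protection is limited, and it may be partial or absent in our species, so my dose series will have to tell me. Even a rescue would not prove a zinc-specific target, since the metal could just bind the chelator.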